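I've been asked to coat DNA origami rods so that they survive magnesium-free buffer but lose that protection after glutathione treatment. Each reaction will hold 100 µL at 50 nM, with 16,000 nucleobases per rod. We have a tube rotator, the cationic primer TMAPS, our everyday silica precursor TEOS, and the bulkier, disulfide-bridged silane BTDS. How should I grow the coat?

My instinct is to blend TEOS for strength with BTDS for cleavability. But that sets two building blocks competing for one surface. Whichever reacts sooner gets more than its share of the early growth, and may form a continuous network before the other contributes much.

Here the quick one is probably TEOS, whose network glutathione cannot cut. My rods could stay protected, and I would blame the reduction step. On origami crystals, even five BTDS per TEOS can give a coat that glutathione doesn't dissolve. The evidence is narrow and other labs' results are mixed, so I would have to test any blend on these rods.

Since even a minority of TEOS can decide how the coat behaves, I'll omit it and give the slower BTDS more material and time. Each tube holds 5 pmol of rods, or 80 nmol of nucleobases. I'll prime with a sixfold excess of TMAPS, 0.48 µmol, then add undiluted BTDS at 125-fold excess, 10 µmol, and rotate for four days.

Then I'll incubate portions with and without fresh 10 mM glutathione for three hours, wash, and leave them in magnesium-free Tris-acetate-EDTA for at least three hours beside bare and TEOS-coated rods. On a gel, only bare and reduced BTDS rods should fall apart. If the unreduced ones fail too, I'll increase dose and time.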